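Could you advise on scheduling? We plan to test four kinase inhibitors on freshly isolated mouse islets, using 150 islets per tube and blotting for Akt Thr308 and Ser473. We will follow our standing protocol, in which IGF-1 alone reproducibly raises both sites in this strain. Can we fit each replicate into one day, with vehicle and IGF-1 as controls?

Your timetable relies on a normal response from tissue just taken out of an organ, and that upheaval can leave cells unresponsive. Isolated, shipped human islets sometimes ignore insulin and IGF-1 despite coming from non-diabetic donors, although labs disagree. Chronic mTOR/S6K1 feedback, possibly started by handling, is partly responsible, and 90 minutes with IGF-1 plus the mTOR-damping agent MSDC-0160 can restore Akt phosphorylation.

To spoil your control, though, that feedback would have to uncouple the receptor from Akt. Ligand alone works reliably in your preparation, so the connection is functioning and a sensitizer is unnecessary.

Book one day per independent isolation. Split each preparation among vehicle, IGF-1, and IGF-1 with each inhibitor, which takes 900 islets. Normalise both sites to total Akt, and check the usual rise between your two controls as you read each blot.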